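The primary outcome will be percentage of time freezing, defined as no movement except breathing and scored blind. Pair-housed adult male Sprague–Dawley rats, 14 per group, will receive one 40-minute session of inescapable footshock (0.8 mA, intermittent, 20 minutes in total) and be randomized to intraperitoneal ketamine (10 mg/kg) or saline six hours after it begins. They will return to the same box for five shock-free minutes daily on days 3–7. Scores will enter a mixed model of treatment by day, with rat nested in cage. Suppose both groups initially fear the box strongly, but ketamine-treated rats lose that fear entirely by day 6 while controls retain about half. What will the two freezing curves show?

Freezing became a standard measure of fear in rats given a few brief shocks, so I want to check what it borrows from that setting. It needs a frightened rat to hold still and an unafraid rat to keep moving. These rats receive twenty minutes of shock and then visit the same box five times, which could strain either assumption.

Could such severe training make them jump and scramble instead of freezing? They will do that during the shock, but the test comes days later, in an enclosed box with no shock or sudden cue. Adult males in that setting predominantly freeze. Active escape would have to occupy much of the session to hide strong fear, which I think unlikely. Early scores may approach the ceiling, though, compressing the first part of the decline.

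Could a rat that has lost its fear still sit motionless? Severe stress can reduce activity, and familiarity reduces exploration. To erase the difference, however, unafraid rats would have to spend something like two of their five minutes completely still. A rat just carried from its cage usually sniffs, turns its head and grooms, all of which break freezing under this definition, and five minutes leaves little time to fall asleep. Ketamine sedation will have ended long before day 3. I therefore expect a small background of immobility, well below the control level.

I expect both curves to start high on day 3, at roughly 60–80% freezing, and then separate. The ketamine curve should fall faster, reaching a floor of roughly 5–15% by day 6 and staying there on day 7. Controls should decline more slowly, to roughly 30–45% on day 6, although half the fear need not mean exactly half the freezing. That divergence should appear as a treatment-by-day interaction and fairly reflect the difference in fear.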